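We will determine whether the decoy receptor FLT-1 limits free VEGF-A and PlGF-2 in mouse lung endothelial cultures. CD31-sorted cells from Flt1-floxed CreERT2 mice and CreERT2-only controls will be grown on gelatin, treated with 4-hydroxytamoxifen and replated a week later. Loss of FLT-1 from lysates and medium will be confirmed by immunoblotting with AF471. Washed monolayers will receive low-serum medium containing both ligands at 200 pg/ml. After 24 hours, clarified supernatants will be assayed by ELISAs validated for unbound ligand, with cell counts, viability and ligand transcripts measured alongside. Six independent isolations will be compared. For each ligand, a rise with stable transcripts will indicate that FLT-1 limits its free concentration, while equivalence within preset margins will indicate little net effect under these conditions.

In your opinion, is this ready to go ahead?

The first thing to pin down is what the ELISAs see. Ordinary ligand assays are calibrated on purified protein, whereas endothelial medium contains soluble FLT-1 that can hold ligand in complexes. An assay for total ligand could miss the effect or even reverse it. Ours are validated for unbound ligand, so they measure the quantity we care about.

Next, does deletion really remove the decoy? FLT-1 exists in membrane and secreted forms, and the secreted form can linger on matrix. Waiting a week, replating and washing should clear most old protein. AF471 is a polyclonal antibody against the mouse extracellular region, so blotting both lysate and medium should reveal either form, and probably any substantial shortened remnant. Treating the CreERT2-only cells alike covers effects of Cre and hydroxytamoxifen.

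Could we be swamping the receptor? As a rough estimate, 200 pg/ml is about 5 picomolar for each dimer, a small load for endothelial cells secreting FLT-1 over a day. Strong competition between the ligands is therefore unlikely. PlGF-2 binds more weakly and may respond less, but each ligand is being judged separately.

We also cannot treat these ligands as proteins that simply stay in solution. PlGF-2 and the longer VEGF-A forms bind heparan sulfate and neuropilin, and VEGFR2 can consume VEGF-A. Ligand spared by FLT-1 loss could go there instead, leaving the supernatant unchanged. That would undermine a claim that FLT-1 does not bind the ligand, but the proposed reading is only little net effect under these conditions. Conversely, a rise could reflect more endogenous production, fewer cells or leakage from dying cells, and the transcript, count and viability measurements address those alternatives.

In my opinion, this is ready to go ahead as planned. The remaining risk is that other routes of removal shrink the difference, and the wording of the conclusions already allows for that. I am fairly confident that either a rise with stable transcripts or equivalence within the preset margins can be read as proposed.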